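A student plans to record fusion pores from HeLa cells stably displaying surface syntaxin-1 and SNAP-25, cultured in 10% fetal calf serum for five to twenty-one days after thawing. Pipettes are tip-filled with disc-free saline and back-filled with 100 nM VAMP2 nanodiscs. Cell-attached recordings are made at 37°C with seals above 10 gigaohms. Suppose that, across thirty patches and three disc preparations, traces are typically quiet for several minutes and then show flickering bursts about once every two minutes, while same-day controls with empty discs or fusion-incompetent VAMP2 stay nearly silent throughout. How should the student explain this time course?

The quiet period is the time discs need to diffuse through the disc-free saline to the membrane, and the bursts are SNARE-dependent fusion pores. Diffusion over a few tenths of a millimetre takes roughly minutes for particles this size. Once discs arrive, VAMP2 zippers with syntaxin-1 and SNAP-25, occasionally opening a pore that flickers and reseals.

Undetected mycoplasma could alter the cell surface and perhaps shift the absolute rate, but the same-day controls share the culture and remain nearly silent, so it would not explain delayed bursts that require functional VAMP2. Those controls also argue against deteriorating seals. At one burst every two minutes, each most likely represents a single disc fusing.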